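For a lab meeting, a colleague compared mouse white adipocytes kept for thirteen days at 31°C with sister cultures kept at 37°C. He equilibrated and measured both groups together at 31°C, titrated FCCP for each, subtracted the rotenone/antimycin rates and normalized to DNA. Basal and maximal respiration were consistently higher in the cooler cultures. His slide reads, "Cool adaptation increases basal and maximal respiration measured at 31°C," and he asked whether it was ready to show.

The slide can go ahead as written. The thing to check in such a comparison is whether the adapted cells were warmed to 37°C for measurement. Under that condition their basal increase remains visible, but their lead in maximal respiration can disappear, inviting the mistaken conclusion that they gained no capacity and sacrificed reserve.

His plates were equilibrated and read at 31°C, so the adapted cells never underwent that warming. The controls were read at the same temperature, which makes this a direct comparison of culture histories under the condition where a higher maximum is expected to show. He has also dealt with uncoupler dose, background oxygen use and cell number.

He should finish in the ordinary way, plotting the corrected values from each independent preparation and giving the difference between groups with its confidence interval. If he wants to display spare capacity, he can subtract basal from maximal for each well. His claim already names the assay temperature, and he needs no additional run at 37°C to support it.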